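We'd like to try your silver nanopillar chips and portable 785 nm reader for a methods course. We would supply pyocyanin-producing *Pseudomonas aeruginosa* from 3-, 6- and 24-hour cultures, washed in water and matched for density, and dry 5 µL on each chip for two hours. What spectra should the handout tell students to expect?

I'd be careful about promising anything when cells are cleaned first and stressed afterwards. They probably leak what they were holding, so the signal need resemble neither a pigment-free cell nor the culture it came from.

Drying on the chip is that stress. A handout predicting purines throughout, or pigment increasing with flask colour, could have students rejecting a sound middle sample as badly washed.

With silver colloid, drying appears to release pyocyanin, which can dominate at 6 hours while being insignificant at 3 hours and in blue-green 24-hour cultures. I suspect a similar peak on chips, but neither substrate nor strain can be assumed to match. Before printing, let's run all three ages at optical density 0.3, in triplicate on three days, beside pyocyanin, nucleobase standards and filtered final washes. Base the handout on whichever pattern repeats.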